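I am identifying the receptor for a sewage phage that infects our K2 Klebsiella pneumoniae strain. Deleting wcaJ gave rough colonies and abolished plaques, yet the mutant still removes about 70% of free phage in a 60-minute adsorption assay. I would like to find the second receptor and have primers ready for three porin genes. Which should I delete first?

Hold off on the porins. Even a rough, resistant ΔwcaJ mutant can keep large polysaccharide and bind most phage, while similar-looking mutants bind almost none.

Compare the parent, ΔwcaJ and another capsule mutant. Run polysaccharide from equal cell numbers on 12% SDS-PAGE with alcian blue staining. At matched densities, measure adsorption at 10 and 60 minutes against cell-free controls, stopping the parent before progeny appear. If binding climbs only where large polymer remains, suspect that polymer first. Findings differ between laboratories, so let your own gel guide the next deletion.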